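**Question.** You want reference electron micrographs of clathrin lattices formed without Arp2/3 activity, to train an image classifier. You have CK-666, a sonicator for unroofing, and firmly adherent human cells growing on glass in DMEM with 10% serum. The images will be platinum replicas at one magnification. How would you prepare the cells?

**Model answer.** The label "without activity" would rest on a treatment merely assumed to abolish it. Systems described as off often run at a useful level, which contaminates any baseline taken from them. For example, a plasmid built for T7 polymerase can yield substantial protein in bacteria lacking that enzyme, possibly because the host's polymerase reads it.

Here, continued Arp2/3 activity would make the references too normal, teaching the classifier to accept branched actin as a sign of inactivity. This is what dosing the growth medium would do, since CK-666 leaves abundant branches in 2–10% serum. Serum may inactivate the drug or stimulate the complex.

I would therefore move attached cells to 0.1% serum for about 18 hours, then treat for 4 hours at 37°C with 200 µM CK-666 in L-15 containing 0.1% serum. Comparison cells would get identical media with 0.2% DMSO, so that the classifier cannot separate the groups by starvation. Before labelling the images, I would score the fraction of lattices touching branched networks, requiring them to persist in controls and be missing from most treated lattices.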